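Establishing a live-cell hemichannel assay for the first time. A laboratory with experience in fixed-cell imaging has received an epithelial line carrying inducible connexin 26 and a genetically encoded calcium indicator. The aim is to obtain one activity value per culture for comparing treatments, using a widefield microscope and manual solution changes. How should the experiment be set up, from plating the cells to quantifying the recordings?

Use a calcium add-back assay. Plate on glass-bottom dishes to reach about 70% confluence, and induce for 24 hours. Include uninduced cultures and a blocker control, such as 100 µM flufenamic acid.

Incubate with treatment for 15 minutes at 37 °C in HEPES-buffered, glucose-containing saline with about 60 µM calcium to open hemichannels. Going lower can abolish the delayed wave that supplies most of the signal in keratinocytes. Your line may differ, so pilot several concentrations and choose whichever best separates blocked from unblocked cultures.

Image at 10x and one frame per second with fixed settings. After a one-minute baseline, gently add an equal volume of warm saline containing 4 mM calcium and the treatment. Record for ten minutes to capture both spike and wave, then add 5 µM ionomycin to verify the indicator.

Subtract background, integrate each cell's ΔF/F0 over those ten minutes, and average per culture. Compare against uninduced cultures across three independent days. Practice with mock additions, since pipetting alone can trigger responses.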